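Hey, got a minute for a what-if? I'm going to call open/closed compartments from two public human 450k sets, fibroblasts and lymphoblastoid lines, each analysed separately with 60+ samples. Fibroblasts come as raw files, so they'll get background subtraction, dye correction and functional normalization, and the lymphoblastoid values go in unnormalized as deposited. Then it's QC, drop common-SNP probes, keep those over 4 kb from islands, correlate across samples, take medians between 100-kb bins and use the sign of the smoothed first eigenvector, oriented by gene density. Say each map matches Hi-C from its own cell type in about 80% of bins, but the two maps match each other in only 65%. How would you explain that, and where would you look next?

This method works because open-sea methylation in closed domains rises and falls together across samples, and which domains are closed depends partly on cell type. Skipping normalization could matter if technical variation took over the first eigenvector, but your unnormalized map matches its Hi-C just as well as the normalized one does. Processing is therefore unlikely to be the main explanation.

I'd read the 65% as real differences between fibroblast and lymphoblastoid compartments, plus ordinary calling error in both maps. It doesn't mean that 35% of bins switch, since two independent 20% error rates alone would give about 68% agreement. Shared probes probably make the errors overlap, leaving more room for real switching.

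Next, compare the two Hi-C maps directly, and check that each methylation map fits its own cell type better than the other. Then take discordant bins with strong eigenvector values and matching Hi-C switches, and look at expression. I'd expect B-cell genes in the lymphoblastoid-only open regions, and matrix and adhesion genes in the fibroblast-only ones.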